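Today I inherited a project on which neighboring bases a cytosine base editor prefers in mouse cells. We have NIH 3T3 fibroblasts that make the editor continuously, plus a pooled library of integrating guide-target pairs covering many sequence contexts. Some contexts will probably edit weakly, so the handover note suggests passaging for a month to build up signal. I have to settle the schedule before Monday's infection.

A month could cost me signal. Although edits are permanent, measured editing can sink and replicates split after roughly three weeks, perhaps because cells with weak editor activity multiply faster. Carrying more cells would not stop that.

I'll collect two independent infections on days 10, 14 and 17. This window comes from one human line, so days 3, 6, 21 and 27 will test it in my fibroblasts. Across consecutive days with near-peak editing and good agreement, I'll divide summed edited reads by summed total reads per guide, position and replicate, omitting any declining tail.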